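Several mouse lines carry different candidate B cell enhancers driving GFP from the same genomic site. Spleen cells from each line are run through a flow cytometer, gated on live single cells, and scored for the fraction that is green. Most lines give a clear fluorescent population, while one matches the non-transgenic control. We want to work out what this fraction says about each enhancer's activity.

Let p be the fraction of live cells that are B cells, and let a be the fraction of B cells expressing detectable GFP. Ignoring background and expression in other cells, the green fraction is

f = p × a.

Inferring a = 0 from f = 0 requires p > 0. If the line has lost its B cells, or they have changed identity, p may be zero, and f then carries no information about a. Other lines cannot supply this line's p, even with an identical insertion site. Neither can insert sequencing or more GFP-only events.

It follows that p must be measured independently in the same sample. Add an antibody against CD19 in a separate channel, stain an age-matched positive line in parallel, and calculate

a = (CD19-positive, GFP-positive events) / (all CD19-positive events).

A normal CD19 population with GFP at background supports no detectable activity at that age. If the population is missing, the ratio is undefined and the line must be reported as inconclusive. Check the staining and try a second B cell marker, since absent CD19 establishes neither cell death nor its cause.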